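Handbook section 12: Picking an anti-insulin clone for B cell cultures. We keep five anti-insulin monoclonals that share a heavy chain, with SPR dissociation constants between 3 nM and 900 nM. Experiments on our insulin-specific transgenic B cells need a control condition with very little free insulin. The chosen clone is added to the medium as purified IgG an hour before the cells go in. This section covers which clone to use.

1. Confirm the form in which the clone will work. SPR on soluble antibody can misrank clones destined to be B cell receptors, which need binding measurements on cells. This one mops up insulin as dissolved IgG, so the SPR values apply.
2. Check the sensorgram fits and take the lowest KD, because tighter binding leaves less insulin free.
3. Add binding sites in large excess over both insulin and KD. The free fraction is then roughly KD/(KD + site concentration), so 300 nM sites at a KD of 3 nM leaves about 1%.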